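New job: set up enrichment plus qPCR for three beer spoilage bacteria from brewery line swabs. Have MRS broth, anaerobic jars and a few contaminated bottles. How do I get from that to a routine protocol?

Start by isolating control strains from your bottles, then use them to establish how long enrichment must run. I'm assuming Levilactobacillus brevis, Fructilactobacillus lindneri and Pediococcus damnosus. Pectinatus or Megasphaera would need prereduced medium and strict anaerobiosis.

1. Filter 100 mL of beer at 0.45 µm, or streak the sediment, and incubate on MRS agar anaerobically at 25 to 28 °C for up to 14 days. Identify isolates and freeze in 20% glycerol. Buy any missing species.
2. Prepare MRS with 25 to 50% degassed beer at about pH 5, adding 10 mg/L cycloheximide (toxic) against yeast. Try NBB broth if a strain struggles.
3. Validate a commercial kit or published assays with an internal amplification control, aiming for 90 to 110% efficiency.
4. Spike swabs with roughly 10, 100 and 1,000 cells, singly and mixed with line flora. Enrich in 10 mL and extract washed 1 mL pellets on days 0, 2, 3, 5 and 7.
5. Choose the earliest day that reliably detects the slowest target, regardless of turbidity, and confirm at least 19 detections in 20 low-level spikes.
6. Write that into the protocol, with a blank swab and weak positive per batch.

Use neutralising swabs, since sanitiser residues suppress growth. Also freeze a day-zero aliquot routinely: a Cq drop of three or more cycles indicates growth rather than leftover DNA.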